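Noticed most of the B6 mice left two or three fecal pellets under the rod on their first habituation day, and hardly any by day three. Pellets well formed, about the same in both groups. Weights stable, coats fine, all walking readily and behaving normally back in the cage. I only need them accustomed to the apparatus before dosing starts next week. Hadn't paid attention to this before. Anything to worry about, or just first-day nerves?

That's just first-day nerves, and there's nothing to worry about. Mice commonly leave a few pellets when they're handled or put somewhere new, and two or three well-formed ones is quite ordinary. The drop to hardly any by day three, in both groups alike, is what you'd hope to see as they get used to the apparatus. With stable weights and willing walking, they've done what you needed.

Go ahead with dosing next week as planned. There's no need to count pellets or keep habituating until they reach zero, since even relaxed mice leave the odd one. If the gap will be more than a few days, you could give them all one short refresher the day before, about a minute at the slow speed you've been using. Keep the handler, room and time of day the same, and let them settle in the room for about 30 minutes beforehand.

Clear the pellets and wipe the rod and tray between mice, letting the rod dry so that the next animal has the same footing. You may see a few pellets again on the first dosing day, including in the vehicle group, simply because the restraint and dosing are new to them.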